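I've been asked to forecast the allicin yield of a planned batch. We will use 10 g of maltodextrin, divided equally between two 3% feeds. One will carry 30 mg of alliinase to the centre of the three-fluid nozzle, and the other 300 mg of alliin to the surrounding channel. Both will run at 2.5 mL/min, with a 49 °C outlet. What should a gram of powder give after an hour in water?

The ceiling is easy. Each gram nominally holds 29 mg of alliin, and multiplying by 0.46 gives about 13 mg of allicin. But that assumes nothing reacts until we add water, and these streams meet while they are still liquid.

What happens in that interval? In a shrinking droplet, the rim solidifies before the interior does. Light, fast solutes probably retreat inward, so a heavy catalyst that begins there gets both a supply of substrate and the longest time to act on it.

Our plan gives alliinase that opportunity with alliin. I couldn't calculate the penalty from diffusion alone, but for this pair at equal flows it exceeds 20%. My forecast is therefore roughly 10 mg per gram at best. We could easily blame that shortfall on heat damage and waste time protecting an enzyme that dries well in maltodextrin.

I'll recommend exchanging the lines, with alliin in the centre and alliinase around it, and leaving the other settings alone. I'll also ask for a blend of separately dried powders at the same loadings, which the revised batch should match, at up to 13 mg per gram. If it falls short, I'll add fresh alliinase to the dissolved sample. A rise would mean too little active enzyme. No rise would mean that the alliin was already gone, and I would check the connections and any exposure to moisture.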